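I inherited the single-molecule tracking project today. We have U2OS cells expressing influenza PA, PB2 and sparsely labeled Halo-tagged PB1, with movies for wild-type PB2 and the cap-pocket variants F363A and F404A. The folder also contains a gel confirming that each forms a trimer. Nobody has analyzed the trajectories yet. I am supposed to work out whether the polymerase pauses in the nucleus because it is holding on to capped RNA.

Most people would first compare the slow fractions and credit any decrease to lost cap binding. But a trajectory cannot tell me what a paused molecule was touching, and my gel only establishes assembly.

F363A worries me because its intact trimers hold RNA polymerase II (Pol II) poorly. Its bulk diffusion is around four times faster, and the missing host contact could explain at least part of that. I will run replicate PB1 pulldowns and quantify serine-5-phosphorylated Pol II per recovered trimer. I need endogenous Pol II, since its isolated tail could miss contacts.

F404A should keep that partner and move like wild type. However, labs get conflicting answers about its cap-dependent activity, so I cannot trust the tube's label. I will assay cap binding itself and cap-dependent transcription using our tagged construct, with wild type alongside.

Then I can interpret the tracks. If F404A lacks both activities, retains Pol II and pauses normally, caps probably explain few pauses. If it still binds caps, I have not tested the question and must validate another mutant.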